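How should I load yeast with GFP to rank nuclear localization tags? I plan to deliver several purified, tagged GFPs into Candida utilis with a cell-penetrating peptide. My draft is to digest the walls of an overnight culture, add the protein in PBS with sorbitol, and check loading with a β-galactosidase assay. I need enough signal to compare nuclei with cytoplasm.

Best answer: Use Xfect as your peptide and skip the digestion. It carries even tetrameric β-galactosidase into walled C. utilis, with total activity, surface enzyme included, similar to that of spheroplasts. Your culture and buffer are the things to change. Early-log cells in salt-free MES give roughly two and a half times the total of the standard PBS procedure, and MES improves GFP delivery too. Harvest below an OD600 of 1, load intact cells in 10 mM MES, pH 6.0, without salt, and exclude surface fluorescence when ranking your tags.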